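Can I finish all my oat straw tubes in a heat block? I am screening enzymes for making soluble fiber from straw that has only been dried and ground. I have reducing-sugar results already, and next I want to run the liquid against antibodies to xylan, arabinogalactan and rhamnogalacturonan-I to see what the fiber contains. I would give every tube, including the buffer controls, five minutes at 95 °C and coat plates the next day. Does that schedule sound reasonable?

Best answer: An ELISA of the liquid reports only what stays dissolved, and the arabinogalactan and rhamnogalacturonan-I from raw straw may not stay dissolved when heated. They are probably linked to proteins that precipitate, so your five minutes could cost much of their signal. The buffer controls would suffer too, leaving nothing to alert you. Spinning out the straw before heating is unlikely to help.

Put the rack on ice for five minutes instead. Centrifuge for 15 minutes at 4,000 × g and 4 °C, then filter cold through low-binding 0.2 µm membranes. Snap-freeze single-use portions, keep them at −80 °C, and thaw on ice right before coating.

The evidence is limited and gives no correction factor, so prepare replicate straw-only tubes both with and without heating. Your block is acceptable for an antibody group only if these match within replicate scatter.

Chilled enzyme can also resume work as plates dry. Coat clarified control liquid containing a little soluble substrate, with and without enzyme. If enzyme lowers the signal, use a heated aliquot for that substrate's epitopes and an unheated one for pectins and arabinogalactans.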